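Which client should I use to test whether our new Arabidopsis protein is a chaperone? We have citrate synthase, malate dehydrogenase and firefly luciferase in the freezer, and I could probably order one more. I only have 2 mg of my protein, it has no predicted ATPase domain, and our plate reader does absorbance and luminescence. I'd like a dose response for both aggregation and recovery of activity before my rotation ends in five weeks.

I'd use citrate synthase for aggregation and luciferase for recovery. Without an ATPase domain, your protein is most plausibly a holdase that needs help releasing clients, so spend your order on rabbit reticulocyte lysate or a DnaK/DnaJ/GrpE system.

1. In week one, establish both assays without your protein. Heat 0.5 to 1 µM citrate synthase monomer in 40 mM HEPES, pH 7.5, at 43 to 45 °C, following absorbance at 360 nm for an hour. If the reader cannot get that hot, use a heat block and take time points.
2. In week two, titrate your protein at 0, 0.25, 0.5, 1, 2, 4 and 8 times the client's molarity. Triplicate 100 µL wells use at most 0.25 mg of a 50 kDa protein.
3. In week three, heat 100 nM luciferase with 0 to 5 µM of your protein at 42 °C for 10 to 15 minutes in low-binding tubes. Dilute twentyfold into the refolding system with 2 mM Mg-ATP at 30 °C, and assay aliquots over 90 minutes.
4. Keep the last fortnight for repeats.

Include storage buffer, your protein heated alone, and BSA at equal mass. Also try adding your protein after heating, when a holdase should help much less.

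If citrate synthase gives a weak signal or no protection, switch to malate dehydrogenase at 45 to 47 °C.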